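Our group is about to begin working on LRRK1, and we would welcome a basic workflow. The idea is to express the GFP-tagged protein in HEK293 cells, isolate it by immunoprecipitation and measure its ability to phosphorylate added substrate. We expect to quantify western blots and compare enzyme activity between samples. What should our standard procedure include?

The most important line in your procedure should read, "Lyse in 0.3% (w/v) CHAPS and use no Triton X-100 at any stage." The familiar 1% Triton buffer pulls down GFP-LRRK1 perfectly well but leaves you underestimating its activity. The reason is unsettled, and excluding Triton from both lysis and washes covers disruption of a complex as well as carryover into the reaction. Digitonin at 1% also works, at greater expense.

Add phosphatase inhibitors when lysing. For each sample, rotate 1 mg of lysate with 10 µL of packed anti-GFP nanobody beads for two hours. Prepare washes in 25 mM HEPES pH 7.5 plus 10 µM GTPγS, and apply two with 500 mM NaCl and one with 150 mM. After a kinase buffer rinse, react with 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate at 30 °C for half an hour.

Include kinase-inactive and recombinant LRRK1 controls, and stay within the linear range throughout. Adopt (Ser72-phosphorylated Rab7A / total Rab7A) / LRRK1 signal as your standard activity measure.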